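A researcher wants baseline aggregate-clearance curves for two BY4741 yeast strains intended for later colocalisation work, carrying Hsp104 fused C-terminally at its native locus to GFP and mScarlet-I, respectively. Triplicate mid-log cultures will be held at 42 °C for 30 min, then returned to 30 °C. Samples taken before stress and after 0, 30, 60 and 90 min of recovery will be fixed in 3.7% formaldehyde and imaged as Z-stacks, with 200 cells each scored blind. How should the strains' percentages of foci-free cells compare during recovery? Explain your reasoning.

Heat shock at 42 °C causes proteins to aggregate, and Hsp104 gathers on them as visible foci. On return to 30 °C, the foci merge and disappear as Hsp104 works with Hsp70 and Hsp40 to dissolve them. Since the strains share a background, promoter and treatment, their curves should match if the tags are inert.

That assumption is weak here. Hsp104 is a hexamer, and tagging the only copy of its gene puts six fluorescent proteins on every ring. Many rings then crowd onto each aggregate, where even weak attraction between tags can help hold a focus together. Common GFP variants dimerise weakly unless they carry a mutation such as A206K, whereas mScarlet-I is an engineered monomer with a different surface. The tags also differ in brightness, background and response to fixation, which matters because a single faint focus decides whether a cell counts as cleared.

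These effects do not cancel, because the tag is exactly what differs between the strains, and neither replication nor blind scoring removes them. On the steep part of a recovery curve, a modest shift in timing can produce a large gap in the percentage of foci-free cells. Self-association would tend to make GFP foci persist longer, although the actual direction and size of the gap need measuring. Following an independent aggregate marker in both strains and the untagged parent would distinguish altered clearance from altered visibility.

Both strains should therefore be mostly foci-free before stress, have almost no foci-free cells immediately afterwards, and recover progressively. Their percentages during recovery may well differ substantially, particularly at 60 and 90 min, so each fusion needs its own baseline and the two should not be treated as interchangeable.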